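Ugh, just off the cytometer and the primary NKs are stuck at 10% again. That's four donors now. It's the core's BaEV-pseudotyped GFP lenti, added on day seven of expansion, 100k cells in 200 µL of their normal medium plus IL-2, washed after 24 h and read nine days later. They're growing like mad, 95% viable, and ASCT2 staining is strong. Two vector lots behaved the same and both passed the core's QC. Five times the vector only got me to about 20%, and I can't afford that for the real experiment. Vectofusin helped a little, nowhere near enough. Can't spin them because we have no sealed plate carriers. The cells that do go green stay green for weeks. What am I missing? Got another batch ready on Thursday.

I'd first try thickening the medium. Going from the usual 0.8 centipoise (cP) to about 3 can raise BaEV transduction of NK cells severalfold without a spin, perhaps by prolonging receptor contact, though it isn't widely validated. Serum comes next, especially if it's human AB. It can inhibit the vector and blunt Vectofusin, and the core's QC probably wouldn't reveal that. Antiviral sensing is third.

Beforehand, dilute 3% methylcellulose (about 56 kDa) to between 0.1 and 0.8% and time the dilutions in a capillary viscometer at 37°C. Viscosity in cP is roughly 0.69 × sample time / water time.

On Thursday, run these in duplicate at your usual dose, alongside your current method:

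- Thicken to a final 2, 3 and 5 cP, since too thick loses benefit. Omit enhancers, which add nothing on top, and wash at 24 hours.
- To test serum, wash the cells twice and transduce in serum-free medium plus IL-2, restoring serum after four to six hours.
- To improve contact, do the same on RetroNectin. Coat a non-tissue-culture-treated plate on Wednesday night at 20 µg/mL, block with 2% BSA, rinse, and preload vector for four hours at 37°C. Add cells to a total of 50 to 100 µL.
- Retry Vectofusin at 10 µg/mL, keeping both the premix and the exposure serum-free.
- To test sensing, add BX795 at about 4 µM to extra RetroNectin wells, pretreating cells for 30 minutes and washing it out after six hours.

Also put a nonsaturating dose on Jurkats in your NK medium and in their own. A drop in yours points to vector inhibition.

Look on day four, confirm on day nine, and keep the simplest winner, checking killing, especially if it includes BX795. If nothing is enough, sort and expand the green cells, since yours grow well and hold expression.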